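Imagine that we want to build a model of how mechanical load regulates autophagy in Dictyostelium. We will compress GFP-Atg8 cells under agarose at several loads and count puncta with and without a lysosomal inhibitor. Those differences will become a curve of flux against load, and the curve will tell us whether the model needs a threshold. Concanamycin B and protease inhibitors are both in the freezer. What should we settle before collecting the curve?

First, pilot your inhibitor exposure in an atg1 knockout carrying GFP-Atg8, side by side with wild type. Every point on your curve will assume that drug-induced puncta represent autophagy, and cells that cannot form autophagosomes let you test that assumption.

You might be tempted just to wait for a big wild-type signal. With 1 μM concanamycin B, a clear flux block in these amoebae takes about two hours. By then the knockout's puncta count has also changed mildly, and you would never learn that from wild type.

So try more than one time. Begin with an hour of EDTA-free protease inhibitor cocktail at 2.5 times the manufacturer's recommendation, which should roughly double wild-type puncta with almost no accumulation in the knockout. Or begin with 1.5 hours of concanamycin B as a compromise. Compression might alter the knockout's response, so include compressed cells. Repeat independently, and take inhibitor minus vehicle for each strain.

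Then fix an exposure at which wild type accumulates measurably and the knockout's change is negligible alongside it, and fit your model to relative flux.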